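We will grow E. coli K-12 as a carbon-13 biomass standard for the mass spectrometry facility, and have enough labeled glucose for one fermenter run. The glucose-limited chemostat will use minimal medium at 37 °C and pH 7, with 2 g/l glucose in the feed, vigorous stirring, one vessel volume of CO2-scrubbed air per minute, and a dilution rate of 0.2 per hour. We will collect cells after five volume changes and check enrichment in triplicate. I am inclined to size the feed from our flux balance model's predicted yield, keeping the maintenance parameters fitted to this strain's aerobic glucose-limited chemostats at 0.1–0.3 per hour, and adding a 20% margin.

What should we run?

The yield prediction is being used where it is most trustworthy. Maintenance parameters can absorb a model's other errors, so a good fit need not mean the physiology is right. That would matter in an extrapolation, but 0.2 per hour sits in the middle of the fitted range, with the same strain, limitation and aerobic conditions. Any parameter set that fits those data should predict much the same biomass, probably around 0.8 to 1 g/l, and carbon-13 is very unlikely to shift that by anything approaching 20%.

Oxygen shortage or acetate overflow could lower the yield, but neither is plausible in such a dilute, well-aerated culture growing this slowly. Scrubbed air deserves more thought, because E. coli needs bicarbonate and vigorous sparging strips it out. However, the established culture should respire enough to put roughly 0.2% CO2 in the exhaust, several times the level in ordinary air. The remaining risk is mainly a lag while the culture is thin, which costs time but little glucose before feeding starts.

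Low enrichment could come from atmospheric carbon, leftover starting biomass or the glucose itself, and triplicate measurements would not by themselves identify the source. Scrubbing largely removes the first. Five volume changes leave about 0.7% of the starting material, even if it was entirely unlabeled, and far less unlabeled carbon if the batch phase uses labeled glucose. The glucose's own purity sets a ceiling that no operating change can raise. Since the facility will use the measured enrichment, a small shortfall from any of these should still leave a useful standard.

Run the chemostat as proposed, sizing the feed from the predicted yield with the 20% margin. The five volume changes will take 25 hours and 10 g of glucose per liter of working volume, apart from start-up and any effluent collection afterward.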